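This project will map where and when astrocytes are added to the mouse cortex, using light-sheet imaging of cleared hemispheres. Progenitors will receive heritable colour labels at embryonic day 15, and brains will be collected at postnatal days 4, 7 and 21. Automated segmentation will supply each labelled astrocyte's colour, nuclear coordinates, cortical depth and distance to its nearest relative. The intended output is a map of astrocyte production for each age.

Production maps will show the EdU-positive fraction of labelled astrocytes after a 24-hour delay, with Ki67 as a check. Closely apposed sisters, or doublets, will be mapped separately as a feature of arrangement. We expect them to include roughly 20% of labelled astrocytes at every age, because separation slows as division declines. A production map built from doublets would therefore show extensive growth at day 21, when almost none occurs. Imaging intact hemispheres does not remove this ambiguity.

Sisters will share a colour combination rarer than 2% and lie within 600 µm, with that distance recalibrated from our rarest labels. Doublets will be sisters closer in three dimensions than the mean nuclear diameter measured after clearing. Each mouse will contribute one value, calculated as 100 × cells in doublets / labelled astrocytes scored.

Because evidence for stalled separation is indirect, we will compare distances between EdU-positive sisters after 24-hour and 48-hour delays at days 4 and 7. We expect spacing to widen with delay and narrow with age. We will also check whether doublets span the cortex while EdU-positive pairs favour the upper layers.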